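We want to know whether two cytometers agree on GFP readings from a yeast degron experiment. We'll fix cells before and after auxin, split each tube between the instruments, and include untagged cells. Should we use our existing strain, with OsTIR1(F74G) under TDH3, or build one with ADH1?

Continued degradation while tubes wait would be the obvious concern, but fixation stops it.

Your very strong promoter does recall processes that worsen when overdriven. Spinning blood too hard, for instance, slightly raises a lipid reading that moderate spinning lowers, possibly through leakage from red cells. Similarly, TDH3-driven receptor can leave more target than ADH1-driven receptor, and cause more loss before treatment. To mislead you, though, that would have to differ between the things compared, and both cytometers will receive the same cells.

Use the existing strain. It may deplete less well than an ADH1 strain would, but that cannot make the instruments disagree. Subtract each machine's untagged background, divide treated by untreated signal, and compare those fractions.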